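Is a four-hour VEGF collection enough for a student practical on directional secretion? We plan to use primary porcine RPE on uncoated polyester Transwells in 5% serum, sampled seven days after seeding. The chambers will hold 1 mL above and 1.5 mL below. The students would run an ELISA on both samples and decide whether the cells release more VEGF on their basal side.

Yes, four hours suits this practical. The readout becomes a poor guide to membrane polarity in day-28 porcine cultures, where, in 10% serum, laminin gives a roughly flat ratio and poly-D-lysine a reversed one despite basolateral bestrophin-1. Even uncoated inserts sometimes lose their bias by that age. Your cells will be only a week old and on uncoated membranes, where a short collection does reveal basal secretion. Your question is also about secretion itself, which makes VEGF the right thing to measure.

Have the students replace the medium in both chambers of confluent inserts, incubate for four hours and collect each side separately. They should read concentrations from the standard curve, multiply each by its chamber volume, and divide the basal amount by the apical amount. With your volumes, that is the concentration ratio multiplied by 1.5. Ratios consistently above one across replicate inserts show mainly basal release.

There is no need to add sectioning or an overnight collection. Run the practical as you have planned it.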